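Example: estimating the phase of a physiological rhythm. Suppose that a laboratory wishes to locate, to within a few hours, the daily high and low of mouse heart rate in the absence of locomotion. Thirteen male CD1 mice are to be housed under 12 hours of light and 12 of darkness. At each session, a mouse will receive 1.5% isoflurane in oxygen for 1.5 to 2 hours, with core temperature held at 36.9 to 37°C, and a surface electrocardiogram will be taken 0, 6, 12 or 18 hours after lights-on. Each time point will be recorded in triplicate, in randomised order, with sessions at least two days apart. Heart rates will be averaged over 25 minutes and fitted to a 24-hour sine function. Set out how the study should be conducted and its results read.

Anaesthesia removes locomotion, but you should consider whether it also moves the clock you are trying to read. Isoflurane can affect clock gene expression and produce modest phase shifts. To matter here, however, those shifts would have to reach several hours in a consistent direction. Your mice remain under a strong light cycle, have at least two days to re-entrain, and meet the time points in random order, so a cumulative shift that large is unlikely. Isoflurane is more likely to alter the mean rate and reduce the amplitude, which costs precision without itself moving the peak.

Four time points also cannot describe an asymmetric waveform or a brief surge. They do determine the phase of a 24-hour sine, which is adequate for locating a broad high and low. As a rough guide, an amplitude four times its standard error gives a 95% phase interval of about two hours either way.

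You can run the study as proposed. Entrain the mice for about two weeks, then give each its twelve sessions, which will take a little over three weeks at minimum. Use dim red light for dark-phase transfers and recordings, keep temperature and isoflurane steady, and take the 25-minute window at the same stabilised interval after induction, centred on the assigned time. Fit 24-hour sine and cosine terms against actual recording time, allowing each mouse its own baseline, and report the mean, amplitude and peak time with confidence intervals. Provided the amplitude is clearly above zero, the fitted peak locates the daily high to within a few hours, most likely in the dark phase, with the fitted low twelve hours away by construction. Describe these as the high and low in immobile, anaesthetised mice at constant temperature.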